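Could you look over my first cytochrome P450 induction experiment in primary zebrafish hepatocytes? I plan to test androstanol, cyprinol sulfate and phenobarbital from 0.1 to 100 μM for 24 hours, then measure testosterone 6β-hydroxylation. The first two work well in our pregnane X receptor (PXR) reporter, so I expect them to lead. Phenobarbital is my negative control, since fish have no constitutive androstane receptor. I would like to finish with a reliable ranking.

Make vehicle your negative control and treat phenobarbital as a serious contender. It activates zebrafish PXR at high concentrations and may yield about twice androstanol's activity, while cyprinol sulfate may do very little. Your reporter is a fair guide to dosing but can misorder the maximal responses.

The essential change is to extend phenobarbital to about 3 mM, checking viability as you go. Its half-maximal concentration (EC50) is close to 1 mM, well beyond your present range. Keep androstanol spread around 20 μM, set cyprinol sulfate from its reporter curve, and lengthen exposure to 48 hours.

Fit activity = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), where C is concentration and n is the Hill slope, and rank potency and maximum separately. Repeat with flurbiprofen, because another substrate can change the order.

If either reporter favorite falls short, assay it in the medium or replenish it. Hepatocytes might clear steroids and bile salts quickly, but that remains a hypothesis, and my predicted order is provisional too.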